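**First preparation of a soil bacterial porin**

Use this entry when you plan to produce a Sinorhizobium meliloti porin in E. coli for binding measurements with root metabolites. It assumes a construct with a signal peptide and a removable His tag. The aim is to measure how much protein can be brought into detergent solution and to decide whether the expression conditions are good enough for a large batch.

1. **Collect total membranes and leave out the customary sarkosyl wash.** Campylobacter MOMP expressed in E. coli stays insoluble in several detergents after that wash, but extracts much better without it. This has not been established for our porin, so treat it as the first route to try.
2. **Homogenise in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% Elugent, and rotate overnight at 4 °C.** Although 1% SB3-14 also extracts MOMP, Elugent is known to permit TEV cleavage.
3. **Centrifuge at 100,000 × g for one hour.** Only protein remaining in the supernatant counts as extracted.
4. **Check on a small split sample.** Pretreat one half with sarkosyl and the other with buffer, then extract both pellets alike. Blot equal shares of all fractions, including the washes, because protein can be lost there too.
5. **Judge expression by the half that received buffer.** A stubborn sarkosyl pellet cannot prove that all the protein misfolded. Investigate folding if both halves fail, and scale up if direct extraction gives enough.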